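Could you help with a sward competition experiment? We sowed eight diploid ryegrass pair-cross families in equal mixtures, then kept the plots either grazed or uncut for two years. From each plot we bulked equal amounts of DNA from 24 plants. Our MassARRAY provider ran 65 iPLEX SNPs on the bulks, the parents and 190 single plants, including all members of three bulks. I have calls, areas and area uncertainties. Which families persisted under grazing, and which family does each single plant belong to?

Taken straight from raw areas, your results could show a vanished family as still present. An allele that is absent often gets a small area anyway, pulling homozygotes toward the middle, especially in weak reactions.

The key move is to take each peak's uncertainty off its area, in bulks and single plants alike. Call the corrected A value x and the corrected B value y. Discard reactions where they sum to less than about 3, adjusting that threshold by looking at uncalled reactions and keeping those with enough signal. Replace leftover negatives with zero, and calculate p = atan2(y, x)/(π/2), working in radians.

Next, use all called plants to get the mean and standard deviation of p for each genotype at each SNP. Graph sqrt(x² + y²) against p before and after subtraction. Look for narrower homozygote groups and nearly unchanged heterozygotes. Support for subtraction is limited to such plots, and a clean panel may gain little.

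The other essential is to calibrate bulks on all three means. Assign frequencies 0, 0.5 and 1 to the AA, AB and BB means, join them with straight lines, and clamp anything beyond the ends. BB plants can average around 0.75, an offset that adjusting for heterozygotes alone leaves unresolved.

For each bulk, regress these frequencies on the families' parental mean frequencies using nonnegative least squares, and scale the coefficients to sum to one. Favour well-separated SNPs with the weight (m₁ − m₂)²/(s₁²/n₁ + s₂²/n₂), using the means, standard deviations and counts of the two clusters flanking the bulk's p. Expect only rough shares when comparing treatments. Verify frequencies in your three fully typed bulks, watching for rare alleles lost through subtraction.

For single plants, normalise the three normal densities at p into genotype probabilities and assign parents. Repeat with 1% genotype error, since one discordant SNP can otherwise switch the family. Neither version is proven superior, but include error if heterozygotes occasionally drop a peak.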